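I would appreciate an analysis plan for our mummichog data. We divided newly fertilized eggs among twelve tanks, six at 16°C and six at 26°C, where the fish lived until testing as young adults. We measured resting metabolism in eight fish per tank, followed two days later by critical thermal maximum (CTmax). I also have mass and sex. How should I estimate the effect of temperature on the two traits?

Each of your fish lived at a single temperature from the egg onward. Thermal history causes trouble when animals are kept or tested warm and later measured cold, because raised CTmax and lowered metabolism can linger for weeks. Your cold fish had no warm period, even in a holding tank, and metabolism was measured before their only heating trial. An ordinary comparison between groups is right.

Fit `CTmax ~ temperature + log(mass) + sex + (1 | tank)`, then use the same predictors for log metabolic rate. Keep the tank term, since temperature was applied to tanks and you have six replicates per treatment. Inspect the residuals, and allow a separate variance at each temperature if the spreads differ.

Report the warm minus cold difference in CTmax with its confidence interval. For metabolism, back-transform the temperature coefficient and its interval to get a warm-to-cold ratio at a common mass. These estimates describe the average response to rearing temperature, including any developmental effects.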